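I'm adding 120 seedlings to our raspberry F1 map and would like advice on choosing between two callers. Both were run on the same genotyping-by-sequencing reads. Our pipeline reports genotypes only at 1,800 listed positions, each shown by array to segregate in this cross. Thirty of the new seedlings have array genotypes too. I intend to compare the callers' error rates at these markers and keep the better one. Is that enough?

Yes, that comparison fits your job. Judging callers only at segregating markers misleads when they are also discovering SNPs, because one that overcalls heterozygotes can add many false sites at monomorphic positions that nobody inspects. Your output is confined to positions independently known to segregate. The markers you are checking are therefore the whole output, and no spurious sites can enter it.

Match allele coding and strand between the array and the sequence calls. For the thirty seedlings typed both ways, divide mismatching genotypes by genotypes compared. Record false heterozygotes and missed heterozygotes separately, since either can introduce apparent crossovers.

Do this at several genotype quality cutoffs, because the same score can mean different things in different programs. Plot the mismatch rate against the number of genotypes retained, and take the caller with fewer mismatches at the completeness your map needs. If they tie, use whichever is easier to run.

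Then apply those settings to all 120 seedlings, add them to the map, and inspect any with unusually many double crossovers.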